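Nb37 is a biosensor that lets cell biologists watch the signalling protein Gs being activated. It also responds when the related Gq/11 proteins are active, although whether it binds them directly is unknown. For receptors that engage both, it overstates Gs activity. Blocking Gq/11 reveals how much signal remains.

Likewise, the OX40-Cre mouse, used to delete genes in T cells, also deletes them in epidermis, so skin disease can be wrongly attributed to immunity. Transferring its T cells into hosts without Cre separates the two sources.

Both tools report on more than their names promise, and both are tested by taking one contributor away.

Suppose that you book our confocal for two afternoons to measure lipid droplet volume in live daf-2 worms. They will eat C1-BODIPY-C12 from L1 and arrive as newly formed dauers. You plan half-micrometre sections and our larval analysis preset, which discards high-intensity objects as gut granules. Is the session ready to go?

Not yet, because the preset trusts an identifying signal outside the conditions it was made for, where other objects may produce it too. High intensity is your nominally specific reporter, and droplets are the overlooked contributor. Since you discard what it selects, your fat measurement will come out too low.

Although gut granules are brightest in late non-dauer larvae, bright objects in new daf-2 dauers are mostly lipid droplets. Please disable the exclusion and bring a daf-2; glo-4 control, which lacks gut granules, matched for age and dye. We will image both at the same settings. A persisting pattern supports calling most objects droplets, though it supplies no percentage. If the pattern is lost, switch to fixed BODIPY or Oil Red O staining.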